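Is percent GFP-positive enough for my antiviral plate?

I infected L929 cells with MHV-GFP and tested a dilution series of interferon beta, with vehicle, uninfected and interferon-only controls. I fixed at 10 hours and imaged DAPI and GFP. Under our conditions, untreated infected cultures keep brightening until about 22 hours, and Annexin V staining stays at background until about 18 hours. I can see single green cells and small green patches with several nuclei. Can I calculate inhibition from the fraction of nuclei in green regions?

Images like yours arise as infected cells make GFP and fuse with their neighbours, sharing the fluorescent protein across a common cytoplasm. Later, the fused cells die and rapidly lose their signal. Some remain attached, and a GFP-based score then treats their nuclei as uninfected. For plates fixed at that stage, you need to detect syncytia separately as clusters in DAPI and report them alongside green area and cell number.

Your plate was fixed at 10 hours, well before death begins even in your untreated infections. The syncytia have not had time to die and go dark, so yes, use the score you propose.

1. Identify nuclei from DAPI. Make sure the size filter keeps the closely packed ones within your green patches.
2. Choose a GFP cutoff from the uninfected wells and hold it constant for the whole plate.
3. Divide the number of nuclei inside green regions by all nuclei imaged in that well. A patch containing five nuclei contributes five. If you cannot separate them, use the fraction of DAPI-positive area within green regions for every well.
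4. Average the vehicle wells and the uninfected wells from that plate.
5. For each treated well, compute 100 × (vehicle mean − treated) / (vehicle mean − uninfected mean), then plot the replicates against interferon concentration.
6. Plot total nuclei as well, including the interferon-only controls, so that cell loss is not mistaken for protection.

As with any segmentation, view a few overlays to confirm that the outlines follow the cells. You do not need an extra clustering stage, because the GFP mask already includes your living syncytia.

State the fixation time when you report the result, since it describes inhibition of early infection. Revisit the scoring if you ever move the endpoint into the period when cells are dying.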